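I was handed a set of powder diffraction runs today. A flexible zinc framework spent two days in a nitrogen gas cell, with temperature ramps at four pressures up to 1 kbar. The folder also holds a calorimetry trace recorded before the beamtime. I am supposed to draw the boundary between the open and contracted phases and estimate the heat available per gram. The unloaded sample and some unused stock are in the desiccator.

Each pattern records whatever the powder had become after all its earlier hours in nitrogen. The gas can enter the pores while it applies pressure, just as in a gas calorimeter. Well short of any published collapse threshold, that can displace the transition by tens of kelvin, block some crystals and turn others into a dense polymorph. The old trace may therefore belong to a material that was gone by the first night.

My first job is to characterize the unloaded sample as an unknown. I will run ambient calorimetry over a broad range, since its peak could be faint, then collect quantitative patterns on either side of the transition. The unused stock gets the same measurements, plus particle sizing, because large crystals may never have switched.

My refinements must allow for a dense phase. With everything referred to total mass, the switching share is f = 1 − w(dense) − w(untransformed). I will quote the recovered ΔS(total) alongside ΔS(active) = ΔS(total)/f, calling the latter a lower bound if I cannot count all the inactive material. Heat per gram of powder comes from TΔS(total).

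Next I need the timing. I will hold portions of stock under nitrogen for progressively longer periods until their ambient behavior settles, and flag ramps collected sooner than that.

The boundary gets fitted through pressurized points only. The recovered ambient point goes beside it, because venting probably releases some gas. I can test dT/dp against Δv/ΔS(active), taking the specific volume change Δv from the lattice parameters. If I get pressure calorimeter time, I will also compare isobaric and isothermal heats. Shrinking heat at a similar slope would suggest further deactivation.

This behavior is known from just one framework and gas, so mine might be spared. Still, I will label the vial for retesting before reuse. An empty-framework boundary would need fresh stock in a non-penetrating fluid.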